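Why would a light-activated RNA editor work in the dark? In one design, light controls only the recruitment of an editing enzyme to its target. The enzyme itself is always active, and when hyperactive and plentiful it edits the reporter without being recruited. Closing one route to an outcome can leave another open, which an abundant protein may use to considerable effect.

**Exercise**

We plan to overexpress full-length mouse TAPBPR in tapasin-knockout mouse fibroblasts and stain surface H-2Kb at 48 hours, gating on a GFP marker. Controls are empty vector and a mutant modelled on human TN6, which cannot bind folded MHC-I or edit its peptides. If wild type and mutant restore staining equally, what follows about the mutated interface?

**Solution**

The control blocks one interaction in a protein supplied in excess, so whatever it can still do may dominate the readout. The mutation corresponds to darkness, binding of folded MHC-I to recruitment, and surface H-2Kb to the reporter. The route possibly left open is contact with nascent MHC-I inside the cell. Equal rescue therefore cannot show that mouse TAPBPR edits without this interface.

Human TN6 with its native transmembrane domain and tail still rescues HLA-A\*02:01, probably by chaperoning nascent molecules. For mouse, this is only a suspicion. The remedy also differs from the RNA editor's, where one compares enzyme variants: human rescue becomes TN6-sensitive when TAPBPR is allowed to reach the surface.

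Fuse both mouse luminal domains to the HLA-G transmembrane domain, repeat the assay, and measure total and surface TAPBPR. If expression matches and only wild type rescues, the interface matters, and the chimera is a reasonable editing proxy. If both rescue, or neither does, measure peptide exchange with purified ectodomains.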